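A hasty reader would call a transporter calcium-regulated because it stops when calcium is withdrawn. But in negatively charged artificial membranes with little salt, it can stop even without a calcium sensor, probably because the membranes become unstable. Magnesium also restores transport.

Likewise, protein loss after prime editing looks like proof of an installed stop codon. Yet a targeted enzyme that only nicks the DNA can lower protein too, by an unknown route. Each obvious control takes away more than the feature under test.

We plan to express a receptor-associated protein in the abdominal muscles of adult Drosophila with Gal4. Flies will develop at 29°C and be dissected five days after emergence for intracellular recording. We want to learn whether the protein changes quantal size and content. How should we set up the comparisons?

The protein arrives with accompanying machinery, whose incidental effects will look specific against any reference lacking it.

| Intended action | Accompaniment | Matched control |
|---|---|---|
| Calcium sensing | Divalent charge | Magnesium |
| Editing | Targeting | Nicking enzyme |
| Protein function | Gal4 | Driver alone |

The protein could thus be credited with shrinking quanta. In larvae at 30°C, muscle drivers alone can lower quantal size by 35–40% and raise quantal content by about 50%. The cause is unknown, and in adults this is only a suspicion.

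Rear wild type, driver heterozygotes and experimental flies together. Compare the first two, which should expose any offset, and then test the protein against the driver. Requiring both differences could reject real effects. Because heat and receptor impairment can disable larval compensation, repeat release phenotypes at 25°C with expression checked.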